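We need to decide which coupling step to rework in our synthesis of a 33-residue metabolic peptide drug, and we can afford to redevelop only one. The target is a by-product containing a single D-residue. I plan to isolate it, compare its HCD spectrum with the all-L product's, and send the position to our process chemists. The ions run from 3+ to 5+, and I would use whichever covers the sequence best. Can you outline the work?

Choosing by coverage could leave your chemists with no site. Liraglutide gives complete fragments at 3+ without revealing central D-residues, which its 4+ precursor does reveal. Your peptide may behave differently, so first make a known central epimer.

Compare it with all-L material at each charge across collision energies. Keep conditions where a nearby fragment's normalised intensity differs significantly, yet agrees between separate all-L runs, then measure the by-product. If nothing works, change methods. A flat profile clears no coupling step. Commit to redevelopment only once a synthetic epimer confirms the position.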